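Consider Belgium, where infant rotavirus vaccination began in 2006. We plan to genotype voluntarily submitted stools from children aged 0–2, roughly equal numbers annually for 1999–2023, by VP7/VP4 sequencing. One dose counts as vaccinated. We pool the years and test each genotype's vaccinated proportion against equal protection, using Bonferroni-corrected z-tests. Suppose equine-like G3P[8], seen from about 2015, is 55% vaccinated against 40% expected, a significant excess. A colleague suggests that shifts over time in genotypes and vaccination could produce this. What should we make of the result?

We notice that the pooled expectation includes seven years, 1999–2005, when essentially no child could have been vaccinated, whereas equine-like G3P[8] appears only once vaccination was routine. Is that imbalance large enough to explain the excess? With equal annual sampling, those years supply about 28% of our specimens. For the overall vaccinated share to be 40%, the remaining years must average roughly 40/0.72, or 56%. A genotype confined to the vaccine era would therefore be about 55% vaccinated even if protection against it were exactly the same as against the others.

Our colleague is right, and we cannot read this result as vaccine escape. Bonferroni correction limits chance findings from multiple tests, but does nothing about a biased expectation. We should compare equine-like G3P[8] with other genotypes circulating in the same seasons, from 2015 onwards, using a Mantel–Haenszel analysis or logistic regression with season and age included. Only an excess that survives that comparison would suggest weaker protection, and these figures give us no reason to expect one.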